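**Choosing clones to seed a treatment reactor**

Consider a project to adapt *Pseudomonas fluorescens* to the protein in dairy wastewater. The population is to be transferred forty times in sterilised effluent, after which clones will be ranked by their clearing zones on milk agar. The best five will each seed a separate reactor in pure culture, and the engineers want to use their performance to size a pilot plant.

The plant design depends on clones that can live on protein without help, and a clearing zone does not establish this ability. When *P. aeruginosa* PAO1 is propagated on casein, rpoS mutants outgrow cooperators while rare and can approach a quarter of the population. Their halos are normal, yet they grow badly in pure culture for want of the secreted aminopeptidase PaAP. Whether *P. fluorescens* does likewise in effluent should be settled before clones are ranked.

Prepare M9 agar without ammonium, adding 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG). In PAO1, scant or absent growth after 24 hours at 37°C points to RpoS loss. For *P. fluorescens*, incubate at its usual, cooler temperature, and patch some 90 halo-positive clones from a late transfer alongside the ancestor and an rpoS knockout of it.

Where the two controls separate, screen all candidates on NAG, following up a few failures by rpoS sequencing and by growth alone and in mixture. Where they do not, sequence rpoS in the candidates directly. Seed the five reactors only with clones that pass and also grow well by themselves in sterile effluent.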